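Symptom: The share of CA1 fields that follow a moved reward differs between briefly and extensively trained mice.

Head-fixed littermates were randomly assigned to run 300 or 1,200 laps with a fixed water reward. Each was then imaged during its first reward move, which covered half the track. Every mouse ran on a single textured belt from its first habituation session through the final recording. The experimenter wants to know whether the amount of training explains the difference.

Most people would first compare the groups' per-mouse fractions of goal-referenced, space-referenced and intermediate cells, and here that is correct.

Trouble arises when one condition is a second environment with the same task, where goal coding can dominate even after matched training. Order then masquerades as novelty. Support for that effect is limited and varies between labs, so if you ever add a belt, check by retesting it after equal laps.

These mice have known only one belt, so environment order cannot contribute. Run the comparison and interpret a reliable difference as an effect of training.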